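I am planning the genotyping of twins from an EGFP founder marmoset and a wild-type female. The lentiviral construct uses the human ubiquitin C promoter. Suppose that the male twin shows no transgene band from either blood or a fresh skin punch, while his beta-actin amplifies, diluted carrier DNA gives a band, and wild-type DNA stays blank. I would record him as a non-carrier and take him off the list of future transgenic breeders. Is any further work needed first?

No further work is needed for that call.

Extra work becomes necessary when these tissues test positive. Marmoset twins exchange blood stem cells during gestation, and a non-carrier with a transgenic twin routinely gives a band from blood and untreated skin. Such an animal needs PCR on fibroblasts that have been frozen, thawed and recultured for at least 5 days. In founder by wild-type crosses, expect that to overturn roughly one positive call in three.

Your male would be negative in both tissues. Removing his twin's cells takes away borrowed signal, and negatives stay negative after that treatment. Culturing his skin would cost time without changing the record.

Proceed in the ordinary way:

1. Match the blood and skin tubes to his identification, so that the twins cannot be confused.
2. Verify that beta-actin amplifies from each of his extracts, which shows that they contain usable DNA.
3. Verify in the same run that the diluted carrier sample is positive and the wild-type sample is negative. Note the dilution detected.
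4. Read his transgene reactions. If both are blank, enter the result with the tissues and controls used.
5. Assess his twin separately, sending that animal for fibroblast confirmation only if its screen is positive.

There is no benefit in adding a fluorescence check. With your promoter, about nine in ten carrier offspring have fibroblasts that don't glow, so dark cells would tell you very little. Nor should you hold him for sperm cytometry at maturity. A non-carrier with a transgenic twin can have something like a third of his sperm fall in the green gate, so even a high score would be no reason to reverse your decision.

With the results you describe, record him as a non-carrier and remove him from the transgenic breeding list.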